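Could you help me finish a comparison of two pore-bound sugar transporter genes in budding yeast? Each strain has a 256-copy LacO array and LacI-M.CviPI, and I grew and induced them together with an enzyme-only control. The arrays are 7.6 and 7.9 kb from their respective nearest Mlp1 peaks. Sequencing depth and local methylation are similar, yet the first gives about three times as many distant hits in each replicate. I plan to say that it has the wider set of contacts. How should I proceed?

Go ahead with that reading. Unequal counts can mislead when one array sits within roughly 3 kb of a pore anchor, where it probably has little freedom to move, and the other sits well outside. Yours are both nearly 8 kb out, so distance from the anchor does not explain the difference, and neither strain needs rebuilding.

Finish with the usual analysis. Tally reads by nucleosome-depleted region and apply the same cutoffs to both strains: a log2 gain over the control greater than 0.7, with adjusted P under 0.05. Retain hits on other chromosomes or over 30 kb away, and show both totals with their spacings in the figure.

Next, ask whether each partner set contains a larger share of Mlp1-bound regions than nucleosome-depleted regions do overall. Verify a few shared and a few strain-specific pairs by targeted 3C. If you also want to call the contacts pore-dependent, test an MLP1 and MLP2 double deletion.

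You can then state that the first viewpoint contacts more regions under your growth conditions.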